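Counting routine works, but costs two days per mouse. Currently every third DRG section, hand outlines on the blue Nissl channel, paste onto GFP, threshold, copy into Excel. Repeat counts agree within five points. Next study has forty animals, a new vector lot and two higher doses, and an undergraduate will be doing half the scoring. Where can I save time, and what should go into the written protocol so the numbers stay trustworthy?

Automate the outlining and copying first. Run Cellpose on the Nissl channel in QuPath or Fiji, correct its mistakes by hand, and script the GFP measurement and export. Validate it on three or four previously counted mice, accepting agreement within your five points. Also reanalyze old counts using every sixth section; if they hold, you can halve the work.

The protocol should specify:

1. Sampling. Fix the ganglia, section interval, random start, minimum neuron count and exclusions, with pictures of borderline cells.
2. Imaging. Pilot the top dose before fixing exposures, since bright cells can saturate and spill signal into their neighbors.
3. Missed neurons. At high doses, very bright neurons can lose Nissl staining, so even repeatable counts may run low. Check GFP for unoutlined neurons with a nucleus, add them to both counts, and report both percentages. The effect may be small, so skip this if the new lot's top dose shows almost none and looks healthy.
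4. Thresholds. Derive them by one rule from negative controls in each batch.
5. Scoring. Blind the files and split every group between scorers. Have the undergraduate match you within five points on a training set, then double-score 10%.
6. Vector lot. Run the new lot at the old dose too, so lot and dose effects are separable.
7. Neuron health. High AAV doses can damage DRG neurons, and the percentage counts only survivors. Record neurons per section, cell sizes, degenerating profiles and satellite cell nodules (packed small nuclei replacing neurons) against vehicle controls, and save spare sections for H&E, ATF3 and Iba1.
8. Records. Keep raw images, outlines and software versions, and treat each mouse as one replicate.

If segmentation disappoints, clicking cells in Cell Counter still beats outlining.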